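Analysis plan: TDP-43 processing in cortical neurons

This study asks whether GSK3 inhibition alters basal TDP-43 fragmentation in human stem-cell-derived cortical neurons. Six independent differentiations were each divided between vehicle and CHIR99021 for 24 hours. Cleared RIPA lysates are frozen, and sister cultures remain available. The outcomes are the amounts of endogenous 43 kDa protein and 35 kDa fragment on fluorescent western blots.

**Antibody.** We will use the mouse monoclonal Abcam ab57105, because this choice can determine whether an effect is visible. Proteintech 10782-2-AP appears suitable because its immunogen overlaps the fragment, but it can detect full-length protein without reliably detecting basal fragment. A reduction exceeding 50% could then be reported as no effect.

**Pilot.** Support for ab57105 comes from limited work in neuroblastoma cells, and experience differs between laboratories. We will therefore compare both antibodies on sister cultures and record the lots.

**Blotting.** Lysates will be separated on 4–12% gels and wet-transferred to PVDF. Primary antibody will be applied at 1:1,000 overnight at 4°C and detected with a near-infrared anti-mouse secondary.

**Imaging.** We will acquire an unsaturated image of the 43 kDa band and an overexposed view to locate the fragment. Each band will be measured from raw data in which it is unsaturated, after checking for full-length signal spilling into the 35 kDa region.

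**Acceptance criterion.** The vehicle fragment must be strong enough to quantify after losing more than half its intensity. An absent band will prompt a review of the antibody before any biological conclusion, since longer exposure also raises background.

**Calculations.** After local background subtraction, we will calculate full-length/loading control, fragment/loading control and fragment/full-length. Each will be expressed relative to vehicle, with the differentiation as the biological replicate. Agreement between the two fragment ratios will count against a normalisation artefact.

**Band identity.** Where cultures permit, we will verify that TDP-43 knockdown weakens both bands. A caspase-generated fragment should also rise with staurosporine and fall with Q-VD-OPh.

**Interpretation.** Conclusions will apply to soluble protein only. A weaker fragment band will not by itself distinguish reduced cleavage from faster clearance or aggregation.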